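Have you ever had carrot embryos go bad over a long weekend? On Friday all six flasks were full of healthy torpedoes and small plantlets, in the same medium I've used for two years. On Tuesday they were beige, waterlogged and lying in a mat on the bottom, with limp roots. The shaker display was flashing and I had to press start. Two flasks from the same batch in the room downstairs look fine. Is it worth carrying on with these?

They're probably not worth carrying on as flasks, though a small rescue is worth trying. The flashing display suggests a power cut after which the shaker didn't restart. The embryos would have sunk and run short of oxygen for up to four days, which fits the beige, waterlogged mat. The healthy flasks downstairs make the medium an unlikely culprit.

Check two other things. If it's an incubated shaker or the room cooling also failed, overheating may have contributed, so look at any temperature log and confirm that the settings haven't reset. Then put a drop of medium under the microscope. Dying tissue can cloud it, but swarms of bacteria or budding yeast mean that flask should be autoclaved.

Today, pick out the firmest white or green embryos, rinse them in sterile medium and spread them on hormone-free MS agar with 2% sucrose, at about 25°C in dim light. Sterile filter paper on the agar helps them lose excess water. Survivors should green up or make new roots in 7 to 14 days, and carrot often produces secondary embryos from surviving patches, so keep the plates for a month. For a quicker verdict, stain a few with fluorescein diacetate alongside some from downstairs. Living tissue fluoresces bright green. If everything is mushy, discard the lot.

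I wouldn't use rescued material for measurements, because the stress could affect the results. Use the downstairs flasks, and plate some of those now as insurance, since torpedoes and plantlets are ready for agar anyway. If you need more, wash cells from your embryogenic stock free of 2,4-D and expect torpedoes in about two to three weeks. Without a stock, reinduce from healthy embryos on 0.5 to 1 mg/L 2,4-D, allowing an extra month or two.

Before the next long weekend, enable the shaker's automatic restart if it has one, and test it by switching off at the wall while it's running.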